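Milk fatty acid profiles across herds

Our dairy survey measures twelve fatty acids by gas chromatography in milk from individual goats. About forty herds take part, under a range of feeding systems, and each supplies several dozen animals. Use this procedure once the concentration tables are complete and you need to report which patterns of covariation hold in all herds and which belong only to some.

The usual approach is to run separate PCAs, rotate them, and call components shared if Tucker congruence reaches .95. However, each solution carries its own noise, and rotation may blend common with specific patterns. Expect even maximal congruence rotation to miss exact sharing roughly half the time, which makes .89 weak evidence of a difference. Fit the herds together instead.

1. Standardize each acid within herds, so that herd averages do not drive the components.
2. Set the total number of components, Q, from physiology if possible. If you use a scree plot, also try the runner-up, because it often undercounts.
3. Model herd i in cluster k as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. The s columns of C are identical everywhere, which imposes the sharing in question. Bₖ holds Q−s specific columns.
4. Start C from pooled data and Bₖ from cluster residuals. Take the SVD Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ for nᵢ goats, giving uncorrelated, unit-variance scores. Regress all stacked data on common scores to renew C, and cluster data on specific scores to renew Bₖ. Iterate until fit stabilizes.
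5. Reassign herds to their best-fitting clusters and refit until membership settles. To avoid poor local solutions, keep the best of 25 random partitions and one from the all-specific model. Choose the cluster count by a scree test on all-specific fits.
6. Calculate R(s) = 1 − residual SS/total SS for s = 0 to Q. This is the deciding step, because constraining a truly shared component loses little fit. Choose the s where the next loss, R(s)−R(s+1), is largest relative to the previous loss, R(s−1)−R(s). View the curve too, since this cannot select 0 or Q.
7. Rotate the two loading sets separately to keep them distinct, and report C as shared. Check other starts and adjacent models, because similar specific components can look common. With everything chosen from the data, expect the whole model to be right only about half the time.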